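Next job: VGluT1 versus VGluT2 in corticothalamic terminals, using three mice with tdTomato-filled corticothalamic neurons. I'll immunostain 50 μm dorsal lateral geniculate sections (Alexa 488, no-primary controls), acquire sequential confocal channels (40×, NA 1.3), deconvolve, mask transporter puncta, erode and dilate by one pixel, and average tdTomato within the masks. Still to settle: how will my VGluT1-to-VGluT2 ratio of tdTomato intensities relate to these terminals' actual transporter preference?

My first thought is chance overlap, because corticothalamic axons crowd the geniculate neuropil. I estimate resolution at roughly 0.25 μm laterally and 0.7 μm axially, against cortical boutons of roughly 0.5 to 1 μm and retinal VGluT2 boutons of 2 μm or more. Both masks will collect some neighbouring red signal, the smaller ones proportionally more. But for chance to explain strong VGluT1 enrichment, most VGluT1 puncta would have to belong to unlabelled neighbours. Here, cortex is the dominant VGluT1 source, and a filled bouton occupies much of the focal volume, so I find that unlikely.

I also wonder whether erosion removes the small boutons. At roughly 0.1 μm per pixel, they span five to ten pixels and survive. I would only worry as pixels approach 0.3 μm.

I therefore expect a ratio clearly above one, correctly reflecting these terminals' preference for VGluT1. I would read it as relative colocalization, since it measures tdTomato and cannot count transporter molecules. Neighbouring axons and background will keep the VGluT2 value above zero, so even nearly exclusive VGluT1 use will give a finite ratio, and that residual signal would not establish coexpression.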